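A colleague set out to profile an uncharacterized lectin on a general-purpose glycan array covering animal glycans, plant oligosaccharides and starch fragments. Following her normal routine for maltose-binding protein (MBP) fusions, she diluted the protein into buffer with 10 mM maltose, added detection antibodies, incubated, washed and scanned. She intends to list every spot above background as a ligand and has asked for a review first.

Adding 10 mM maltose is customary, but it can leave MBP attached to maltotriose and longer maltodextrins despite a roughly 10,000-fold excess over its Kd. Her list could therefore include the tag's ligands.

She should repeat the screen using maltotriose, which binds about sixfold more tightly, at 10 mM for incubation and 1 mM throughout washing. The recipe has had little validation, so she should confirm that it silences matched MBP alone. If the starch spots go blank, excluding α-glucan recognition by the lectin would still require an MBP-free construct.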